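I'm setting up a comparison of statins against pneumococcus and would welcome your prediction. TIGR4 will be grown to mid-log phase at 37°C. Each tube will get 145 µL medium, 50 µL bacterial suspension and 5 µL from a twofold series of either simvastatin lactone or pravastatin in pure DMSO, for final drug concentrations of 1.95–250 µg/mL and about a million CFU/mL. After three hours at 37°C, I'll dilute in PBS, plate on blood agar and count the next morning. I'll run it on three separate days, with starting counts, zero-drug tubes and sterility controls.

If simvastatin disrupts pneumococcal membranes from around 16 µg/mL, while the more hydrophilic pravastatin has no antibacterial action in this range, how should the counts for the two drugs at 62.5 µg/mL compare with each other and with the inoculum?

Let's start with what is in each tube. We have 5 µL of DMSO in 200 µL, or 2.5% at every drug concentration. Could that kill the cells itself? Substantial killing generally takes several times more, so we expect slight slowing at most. It could shift simvastatin's threshold a little, but at 62.5 µg/mL we are already about fourfold above the stated onset of membrane damage, so we need no synergy to explain killing. The pravastatin tubes contain the same solvent, and giving the zero-drug tubes 5 µL of DMSO makes them the matching baseline.

Next we ask whether the poorly soluble lactone stays available. Some may precipitate or bind medium components, flattening the response at the top of the series. But if a nominal 16 µg/mL is active, adding four times as much should not leave less in solution. That could limit the depth of killing without reversing the comparison.

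Finally, might the pneumococci autolyse without any drug? That happens mainly in stationary phase. We start with mid-log cells at a million per mL, and doubling times of roughly 30 to 45 minutes give us four to six doublings. We should therefore finish below stationary density. In the simvastatin tubes, autolysis triggered by membrane damage would simply add to the drug's effect.

So at 62.5 µg/mL, we expect pravastatin to match the zero-drug tubes and rise well above the inoculum, to roughly 10^7 to 10^8 CFU/mL. Simvastatin should fall well below the inoculum, plausibly by several logs and possibly to the detection limit, although the threshold alone cannot give us the exact kill. We measure killing against the starting count, because the larger gap between the two drugs also includes growth in the pravastatin tubes.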